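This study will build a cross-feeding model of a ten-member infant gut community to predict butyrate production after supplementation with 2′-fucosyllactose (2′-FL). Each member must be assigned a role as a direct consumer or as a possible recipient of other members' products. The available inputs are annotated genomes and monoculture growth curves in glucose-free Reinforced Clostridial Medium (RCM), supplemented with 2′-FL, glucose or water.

Roles will be verified before modelling, because RCM can make consumers resemble recipients, regardless of glucose growth. Evidence is limited to one clostridial species, whose use appears in yeast-Casitone, so every apparent negative will be retested in both media with 1% 2′-FL for 48 hours.

Direct consumption will require chromatographic substrate loss against uninoculated medium, plus growth or acids above no-sugar controls, in either medium. Remaining negatives carrying a GH95 fucosidase will be checked for both predicted secretion and a fucosyllactose transporter. Either finding will prompt further media, whereas GH95 alone will not.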